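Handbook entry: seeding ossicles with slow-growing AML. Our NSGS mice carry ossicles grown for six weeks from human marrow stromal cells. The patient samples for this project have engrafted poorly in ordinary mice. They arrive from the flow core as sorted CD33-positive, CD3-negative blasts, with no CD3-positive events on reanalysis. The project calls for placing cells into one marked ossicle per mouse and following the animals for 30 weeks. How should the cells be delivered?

Inject directly into the marked ossicle as planned.

1. File the purity report. Local injection risks graft-versus-host disease when unsorted, poorly engrafting AML receives only brief anti-CD3 (OKT3) pretreatment, because T cells can survive and expand. Sorting has already removed those cells here.
2. Inject the blasts without changing route, since intravenous delivery is unnecessary for T-cell control.
3. Follow weight and clinical signs, and stain blood monthly for human CD45, CD33 and CD3. Evidence on routes is limited and mixed across laboratories, so confirm that your own mice stay free of T-cell expansion.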